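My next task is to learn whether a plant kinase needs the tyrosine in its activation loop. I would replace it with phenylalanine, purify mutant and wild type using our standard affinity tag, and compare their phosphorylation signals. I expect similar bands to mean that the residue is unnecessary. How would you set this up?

The standard one-tag comparison can make the same residue seem unnecessary or essential. Arabidopsis SnRK2.6 Y182F can work in vitro fused to maltose-binding protein yet barely work fused to glutathione S-transferase, unlike wild type, which works as both. The tags are not necessarily responsible, but check your kinase too.

Put short time courses of both fusions on one gel, with equimolar mutant, wild type and kinase-dead controls. Express mutant rates relative to wild type after subtracting kinase-dead background, and repeat with fresh protein. Count loss under either tag as impairment, and require rescue of null plants before declaring the tyrosine unnecessary.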